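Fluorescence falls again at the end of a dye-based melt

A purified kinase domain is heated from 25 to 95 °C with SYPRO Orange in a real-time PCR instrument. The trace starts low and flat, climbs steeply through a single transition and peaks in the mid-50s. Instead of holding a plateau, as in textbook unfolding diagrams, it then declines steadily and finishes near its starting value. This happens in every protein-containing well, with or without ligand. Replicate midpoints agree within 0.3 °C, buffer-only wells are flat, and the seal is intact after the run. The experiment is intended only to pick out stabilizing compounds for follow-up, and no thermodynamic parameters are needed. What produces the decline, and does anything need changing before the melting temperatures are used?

The decline is normal, and nothing in the experiment needs changing. SYPRO Orange brightens when it binds hydrophobic surfaces exposed by unfolding. The unfolded protein then aggregates, burying those surfaces and excluding dye, while rising temperature also weakens the fluorescence. Textbook plateaus leave these effects out. With a single transition, flat blanks and replicates within 0.3 °C, your data are well suited to picking stabilizers.

For the analysis:

1. Take Tm from the maximum of dF/dT, or fit a Boltzmann curve with the data cut off at the fluorescence peak. Including the decline distorts the fit. Use the same method for every well.

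2. Calculate shifts against controls on the same plate with matched DMSO. A reasonable hit threshold is 1 °C or three standard deviations of the controls, whichever is larger.

3. Look at each hit's raw trace, since a high starting signal or a flattened transition can indicate compound interference. A well containing compound and dye without protein will reveal added fluorescence.

Report the values as apparent melting temperatures, because aggregation makes the unfolding irreversible. Then take the hits into a concentration series and an activity or binding assay, as the largest shift doesn't necessarily identify the tightest binder.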